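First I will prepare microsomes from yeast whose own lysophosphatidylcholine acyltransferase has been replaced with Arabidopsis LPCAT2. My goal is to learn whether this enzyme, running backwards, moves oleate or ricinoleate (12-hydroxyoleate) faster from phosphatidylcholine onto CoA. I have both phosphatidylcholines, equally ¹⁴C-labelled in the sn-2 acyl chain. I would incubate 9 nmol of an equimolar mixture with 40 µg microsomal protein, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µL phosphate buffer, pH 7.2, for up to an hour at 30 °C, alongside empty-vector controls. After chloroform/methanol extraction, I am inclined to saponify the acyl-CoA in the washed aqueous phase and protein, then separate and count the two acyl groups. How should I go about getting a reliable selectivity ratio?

Both labelled lipids must first reach the enzyme in the microsomal membrane. Presenting them together gives them the same enzyme and cofactors, and their shared head group should make delivery broadly comparable. Endogenous phosphatidylcholine dilutes both, so it should affect the rates more than their ratio.

Once transferred, each labelled chain joins the acyl-CoA pool. The unlabelled oleoyl-CoA competes for the return reaction, which protects early product from going straight back. But these are whole microsomes, containing thioesterases and other acyltransferases. They can turn acyl-CoA into free fatty acid, triacylglycerol or other phospholipids, and need not treat oleate and ricinoleate alike. Even an assumed activity of 2 nmol per minute per milligram would consume 4.8 nmol in an hour with our 40 µg, roughly half the pool. Albumin may slow this, but we cannot count on it stopping it.

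At extraction, those secondary products enter the chloroform, which we were not planning to analyse. The aqueous phase then reports what was made minus what was consumed. If half of one product survived and nearly all of the other, our ratio would be wrong twofold. Empty-vector subtraction cannot repair this, because those microsomes make little labelled acyl-CoA to lose.

Could extraction itself mislead us? Oleoyl-CoA may associate more with the protein interface, but we are keeping that protein. Saponification would also release label from stray phosphatidylcholine, but washing and the empty-vector blank should handle that background.

We should keep the competition assay and saponification, with two additions, since I think unequal product loss is a credible risk, though its size is uncertain. We should sample early and take the ratio from background-subtracted slopes while both are linear. We should also separate the chloroform lipids by thin-layer chromatography and count each acyl group outside phosphatidylcholine. Any LPCAT2-dependent label there probably passed through acyl-CoA and belongs in the transfer total. Agreement between that total ratio and the early acyl-CoA ratio would make the selectivity convincing.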